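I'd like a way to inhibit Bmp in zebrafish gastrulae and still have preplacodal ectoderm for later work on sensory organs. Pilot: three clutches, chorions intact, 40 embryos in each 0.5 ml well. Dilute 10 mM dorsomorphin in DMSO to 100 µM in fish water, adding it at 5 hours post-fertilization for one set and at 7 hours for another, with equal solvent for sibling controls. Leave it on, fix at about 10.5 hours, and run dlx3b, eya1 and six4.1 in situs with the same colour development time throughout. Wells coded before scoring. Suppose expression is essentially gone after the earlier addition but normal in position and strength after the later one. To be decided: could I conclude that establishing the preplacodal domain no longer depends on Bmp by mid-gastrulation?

The inference depends on the later addition blocking Bmp adequately and promptly.

Supply is unlikely to limit it. Each well holds 50 nmol of dorsomorphin, and 40 embryos at roughly 0.2 µl each total about 8 µl against 500 µl of medium. Even tenfold accumulation in tissue would remove only about 15%. The nominal 100 µM is roughly a hundred times the concentration that inhibits signalling in cultured cells, leaving room for imperfect solubility and uptake. The 1% DMSO is matched in controls.

Residual signalling could still conceal a requirement, but the same dose, through the same chorions, abolishes all three markers when added at 5 hours. Access would have to deteriorate sharply within two hours, although the ectoderm remains a thin, superficial sheet. Moreover, if Bmp level still positioned the domain, substantial partial inhibition should shift or weaken it, and neither happens.

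Delay is the other concern. Entry and phospho-Smad turnover should take roughly tens of minutes, against 3.5 hours of exposure. The markers mainly appear in late gastrulation, so normal staining is unlikely to be leftover transcript from before treatment. A lag would move the inferred boundary only modestly, to around 7.5–8 hours, which is still mid-gastrulation.

Yes, the result would support the conclusion that establishing the preplacodal domain needs Bmp early but no longer depends on it by about mid-gastrulation. Addition at 7 hours is a reasonable way to inhibit Bmp while retaining this ectoderm, although subsequent sensory organ development may have Bmp requirements of its own.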